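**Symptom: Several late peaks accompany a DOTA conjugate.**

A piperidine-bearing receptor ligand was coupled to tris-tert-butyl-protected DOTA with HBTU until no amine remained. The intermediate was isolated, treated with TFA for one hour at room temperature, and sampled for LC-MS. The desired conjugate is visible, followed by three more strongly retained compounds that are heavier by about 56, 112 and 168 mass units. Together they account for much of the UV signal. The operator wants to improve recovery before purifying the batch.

**Diagnosis:** Deprotection is incomplete. Each remaining tert-butyl ester adds 56.06 to the mass and increases retention on C18.

A similar ladder can follow coupling with unprotected DOTA-p-nitrophenyl ester. In that case, the spacing is 121.02, and stirring the basic reaction mixture at 70 °C for about 3 hours removes extra nitrophenyl groups from the chelator. This batch was made from protected DOTA and HBTU, so it never met a nitrophenyl reagent. Warm base is not called for, and the usual remedy of more time in acid applies.

**Remedy:**

1. Confirm the assignments using M = amine + 386.18 + 56.06n, with n from 0 to 3. Doubly charged ions will be about 28 apart. Separate retention times show that these are real components rather than fragments made in the ion source.
2. Evaporate the old acid, using a suitable trap.
3. In a fume hood, redissolve the residue in fresh TFA, triisopropylsilane and water at 95:2.5:2.5 by volume, provided the ligand tolerates this mixture. The scavengers capture the released tert-butyl cations.
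4. Stir at room temperature and analyze a diluted sample every hour or two. These esters are slow to cleave on DOTA, and several hours or an overnight reaction may be needed.
5. Stop when the heavier peaks have collapsed into the product peak, or sooner if the ligand starts to degrade. Purifying while they are still large would waste incompletely deprotected conjugate.
6. Remove the TFA, take up the residue in water/acetonitrile, and filter it. Avoid metal spatulas and contaminated glassware now that the chelator is free.
7. Purify by C18 HPLC with 0.1% TFA in the mobile phase.
8. Analyze each fraction, pool those of at least 95% purity that contain neither residual esters nor metal complexes, and freeze-dry the pool.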